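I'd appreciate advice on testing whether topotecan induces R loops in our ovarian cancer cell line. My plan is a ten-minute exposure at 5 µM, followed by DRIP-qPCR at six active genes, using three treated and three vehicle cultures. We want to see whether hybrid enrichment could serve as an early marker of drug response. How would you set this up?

The standard harvest is to lyse as treatment ends, but that can conceal an induction. After five minutes of 10 µM camptothecin in cultured human cells, it misses temporary gains and blunts persistent ones at selected loci. Topotecan also traps topoisomerase I, so suspect the same, although it isn't established for your drug or schedule.

Double your cultures. Lyse one treated and vehicle set directly. Give the second a PBS wash and 15 drug-free minutes at 37°C first. Assay your six genes and a negative locus, with a spike-in and RNase H controls. Verify by potassium/SDS precipitation that cleavage complexes return close to baseline, and otherwise try the shortest recovery that achieves this.

This tests whether waiting helps without explaining why. New hybrid growth could contribute, so describe any recovered marker as a post-washout signal.

Should both sets be flat, recheck drug activity and gene choice. Use direct lysis if it matches or beats recovery for every gain. Make recovery standard if it reproducibly strengthens any RNase H-sensitive gain.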